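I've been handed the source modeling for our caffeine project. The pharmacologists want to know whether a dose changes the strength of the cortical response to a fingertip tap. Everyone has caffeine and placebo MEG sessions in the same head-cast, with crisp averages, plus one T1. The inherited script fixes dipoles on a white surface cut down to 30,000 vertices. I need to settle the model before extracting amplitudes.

My amplitudes depend on dipole direction. I'm tempted to reinstate full-resolution normals or smooth them locally, but that's a 10° adjustment when MEG discerns roughly 15°, so I shouldn't expect better evidence. Joining white vertices to their pial partners makes about 25° of difference, which could pay off. I'll preserve the pairs through decimation, use unit vectors from white to pial, and redo the lead fields. This isn't well established for touch responses, so I'll look for a free energy gain above 3, then use one orientation model for both sessions.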